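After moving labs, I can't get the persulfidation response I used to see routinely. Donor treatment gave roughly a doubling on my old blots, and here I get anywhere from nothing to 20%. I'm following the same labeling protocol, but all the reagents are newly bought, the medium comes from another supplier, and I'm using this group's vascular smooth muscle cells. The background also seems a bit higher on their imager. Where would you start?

I'd start with the donor, because NaHS lots vary in the polysulfide contaminants that drive much of the persulfidation. Treat intact cells and lysate with fresh donor at your usual dose, alongside vehicle and 100 µM Na₂S₄.

- If only polysulfide works, change donor lot or switch to polysulfide. Even good NaHS may do little in a brief pulse. This varies between labs and cells, so check exposures of one to four hours too.
- If only lysate responds, suspect the cells or medium. Try low-passage cells, a dose series and treatment in HBSS, since serum and cystine react with donors.
- If nothing responds, replace the blocker and probe, ideally with aliquots from your old lab.

Imager background can shrink a fold change but is unlikely to erase it, so subtract local background and avoid saturation. If you're still stuck, ask your old lab for a labeled sample pair and their cells.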